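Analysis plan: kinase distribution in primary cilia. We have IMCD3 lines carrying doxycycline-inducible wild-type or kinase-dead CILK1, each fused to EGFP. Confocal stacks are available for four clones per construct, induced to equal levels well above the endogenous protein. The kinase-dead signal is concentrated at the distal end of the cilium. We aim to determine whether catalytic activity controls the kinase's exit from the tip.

Before analyzing exit, we will remake both constructs with mCherry, an unrelated monomer, preserving promoter, linker and fusion position and verifying wild-type activity. Weak EGFP self-association could trap only the mutant if it alone becomes locally concentrated. Equal induction and replicate clones cannot exclude this.

For all four constructs at similar expression, we will calculate (tip − background)/(shaft − background) from mean intensities. Mechanistic analysis will proceed if the mutant's excess surpasses clonal variation under both tags. Enrichment confined to EGFP will be reported as a likely artifact and checked by immunostaining untagged mutant.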